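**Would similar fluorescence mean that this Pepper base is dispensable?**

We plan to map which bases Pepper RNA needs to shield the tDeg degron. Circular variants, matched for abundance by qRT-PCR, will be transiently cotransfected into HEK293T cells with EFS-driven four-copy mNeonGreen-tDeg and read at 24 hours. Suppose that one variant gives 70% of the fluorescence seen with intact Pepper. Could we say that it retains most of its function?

**Best answer**

Most people would ask whether the variant is simply expressed differently, but your abundance matching covers that.

I would look at grading a defect against a heavily produced protein. When there is more protein than the cell can regulate, damaged and intact versions of a system converge. Mouse geneticists meet this when a weakened transcription factor rises above its normal level and partly covers for its own missing domain.

In your assay, excess reporter would cover for the RNA by glowing without protection. You could label an important base dispensable.

With EFS in these cells, intact Pepper only about doubles fluorescence, so even a dead variant should score around 50%. Your 70% would not show that most function remains. EFS is above the expression window that keeps unbound reporter dark, probably because degradation falls behind.

Switch to UbC, where activation is roughly tenfold, and pilot it against the weaker miniCMV, which gives roughly sixfold. Include no-Pepper wells, confirm that they are nearly dark, and score each variant between that baseline and intact Pepper.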